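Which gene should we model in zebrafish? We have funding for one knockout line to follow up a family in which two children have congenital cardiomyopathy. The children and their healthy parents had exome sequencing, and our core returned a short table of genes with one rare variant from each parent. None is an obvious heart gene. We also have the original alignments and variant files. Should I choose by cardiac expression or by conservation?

Rebuild the table before choosing, because a single missed parental call would have removed the right gene. Search the whole exome for genes where the two children share at least two rare heterozygous coding or splice-region variants. Use the parents only afterward, to phase and prioritize. Keep variants attributed to neither parent and open the parental alignments there, even if the genotype confidently says reference. Carriers are most easily overlooked next to repeats. Matching alternate reads support inheritance, while thin coverage settles nothing. Verify surviving pairs by Sanger sequencing, and then compare expression and conservation.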